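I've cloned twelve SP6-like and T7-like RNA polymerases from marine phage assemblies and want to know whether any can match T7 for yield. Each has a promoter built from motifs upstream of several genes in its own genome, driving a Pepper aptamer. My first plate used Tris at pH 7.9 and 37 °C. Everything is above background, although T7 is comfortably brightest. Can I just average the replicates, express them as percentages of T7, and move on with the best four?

Taking percentages of T7 in T7's own buffer is the customary ranking, but it confuses a poor enzyme with one tested far from its preferred pH. Even relatives of T7 and SP6 can do best around 6.5, with roughly two to six times the output they show in standard conditions. The rise can be steep enough that pH 7.0 barely hints at it, and activity may collapse again by 6.0.

So rerun all twelve, plus T7, at 6.5 and 7.5 before picking four. Use 40 mM MES and HEPES respectively, and set the pH in warm mixes containing magnesium and NTPs. Running both buffers at one intermediate pH will help expose effects of the buffer itself.

Dilute the finished reactions into the same neutral dye solution, subtract blanks, and calculate candidate maximum divided by T7 maximum. Give the dim ones a half-unit series from 6 to 9 before abandoning them.

This behavior is known from very few enzymes, so your order may survive. Either way, verify the winners by purified RNA mass and denaturing electrophoresis at your working transcript length.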